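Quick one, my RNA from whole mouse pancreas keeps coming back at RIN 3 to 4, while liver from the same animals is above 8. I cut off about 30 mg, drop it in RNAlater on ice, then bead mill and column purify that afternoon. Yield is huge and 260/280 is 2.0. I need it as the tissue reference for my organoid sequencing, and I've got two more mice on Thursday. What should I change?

Change the collection step. Pancreas is packed with RNase and digests its own RNA before RNAlater can penetrate a 30 mg piece. Your liver shows the downstream workflow is sound, and yield and 260/280 say nothing about integrity.

On Thursday, I'd do this:

- Process one mouse at a time and take the pancreas first, ideally within a minute or two of death, without crushing it.
- Put just 10 to 15 mg into 1 to 1.5 mL of cold TRIzol, with beads already loaded, and homogenize immediately. Keeping tissue low relative to lysis reagent helps inactivate all the RNase.
- Extract straight away or freeze the homogenate at -80°C. After chloroform separation, stay well clear of the interphase, then column purify with DNase treatment.
- Keep the eluate cold and add RNase inhibitor, since trace carryover can degrade it later.

If the mill isn't nearby, snap freeze tiny pieces in liquid nitrogen and homogenize in TRIzol without letting them thaw first. Bank spare pieces from both mice this way regardless.

If possible, check the first mouse's RIN before starting the second. Around 7 is good for pancreas. If it's still poor, inject the second pancreas with RNAlater in situ until it swells, then excise and extract immediately. As a last resort, use ribosomal depletion libraries for both tissue and organoids.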